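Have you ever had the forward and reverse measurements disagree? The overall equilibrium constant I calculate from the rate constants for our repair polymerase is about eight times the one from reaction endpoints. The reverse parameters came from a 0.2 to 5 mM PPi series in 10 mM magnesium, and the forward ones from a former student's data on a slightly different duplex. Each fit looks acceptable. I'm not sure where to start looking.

Disagreement like this is common, and I'd start with the different duplex. Eightfold is only about 1.3 kcal/mol, which a change in terminal sequence can supply through binding and translocation. Repeat the forward titration with your enzyme and buffer, using the primer that is one nucleotide shorter than your reverse substrate, so both directions describe the same step.

Next I'd check the upper PPi points. At 5 mM, PPi takes up half or more of your magnesium and is near its solubility limit. Either can create a false plateau, though precipitation takes tens of seconds and lower free magnesium may matter little unless chemistry limits the rate. Refit using only points up to 1 mM and compare the initial slope with your fitted krev/Kd. If they differ, repeat at constant free magnesium, combining it with PPi only at the start.

Before either experiment, check that you are comparing the same quantity. The overall constant is (kpol/Kd,dNTP) divided by (krev/Kd,PPi), whereas kpol/krev alone describes the equilibrium on the enzyme. Endpoints with excess enzyme also reflect bound DNA, so they can differ from those with catalytic amounts.

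Finally, approach the endpoint from both sides, since an unreactive primer fraction or contaminating pyrophosphatase can give a misleading plateau. If the gap survives matched conditions, fit everything globally with a translocation or conformational step, since the hyperbolas give only apparent constants. Agreement within two- to threefold is reasonable with four fitted parameters.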